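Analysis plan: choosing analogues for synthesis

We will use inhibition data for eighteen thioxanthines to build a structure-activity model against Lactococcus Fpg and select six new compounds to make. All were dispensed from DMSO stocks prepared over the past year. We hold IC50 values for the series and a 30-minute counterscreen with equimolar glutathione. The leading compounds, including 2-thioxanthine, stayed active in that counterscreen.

Modelling will wait until we identify the active species. These potencies may reflect disulfide formed in DMSO, which can oxidise the zinc finger despite equimolar glutathione.

We will check every stock by LC-MS and retest it beside fresh, DMSO-free reduced compound. Zinc release will be followed at inhibitory concentrations with 100 µM of the indicator PAR at 500 nm, without EDTA, and fitted to A(1 − exp(−kt)). Both assays will be repeated with fivefold excess TCEP over compound. Only potencies reproduced with verified disulfide-free material will enter the model of thione binding.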